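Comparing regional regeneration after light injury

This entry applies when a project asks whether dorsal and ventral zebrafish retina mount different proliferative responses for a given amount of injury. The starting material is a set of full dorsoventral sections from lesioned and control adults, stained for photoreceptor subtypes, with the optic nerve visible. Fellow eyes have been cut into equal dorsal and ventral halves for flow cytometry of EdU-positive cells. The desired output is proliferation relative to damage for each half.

Divide the sections at the midpoint of the retinal arc before relating damage to proliferation.

1. Trace from the ventral to the dorsal margin and mark half the distance. This matches the dissection. The nerve lies farther ventrally, so splitting there can credit ventral rod damage to the dorsal sample, making dorsal regeneration look weak and ventral proliferation look unprovoked.
2. Locate both lesion boundaries for every subtype, because rod and UV cone lesions can favor opposite halves. Rod loss is graded, so require a set reduction, such as at least 50% of position-matched control rhodopsin.
3. Record the lesion length on each side of the midpoint as a percentage of the half arc. This assigns injury to the tissue that supplied the EdU counts.
4. Count surviving cells at fixed offsets from the midpoint, since equally long lesions can differ in severity.
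5. Repeat at matched anterior, central and posterior levels, because cytometry samples the entire half.
6. Relate proliferation to damage within each fish, then recalculate with the midpoint displaced by the tracing error. Narrow central lesions make these ratios unstable.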